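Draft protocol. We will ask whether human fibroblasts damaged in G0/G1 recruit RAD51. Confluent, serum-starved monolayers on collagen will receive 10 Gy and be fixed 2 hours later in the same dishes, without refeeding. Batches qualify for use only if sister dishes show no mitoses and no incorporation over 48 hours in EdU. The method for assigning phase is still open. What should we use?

Comments. Phase will be assigned after recovery, which can mislead when cells change phase along the way. In cycling cultures, damaged G2 or mitotic cells probably divide and masquerade as G1 responders, so a parallel mitotic block is required. That depends on division between exposure and fixation. Your batches are verified as nondividing and receive no fresh stimulus, so a nucleus that is 2N at fixation was 2N when irradiated. Conventional scoring of fixed cells will do.

1. Fix irradiated and sham dishes together, and stain for DNA, CENP-F and RAD51.
2. Select 2N, CENP-F-negative nuclei.
3. Score about 200 per condition in each of three experiments.
4. Subtract the sham positive fraction, and report the difference as the response of cells damaged in G0/G1.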